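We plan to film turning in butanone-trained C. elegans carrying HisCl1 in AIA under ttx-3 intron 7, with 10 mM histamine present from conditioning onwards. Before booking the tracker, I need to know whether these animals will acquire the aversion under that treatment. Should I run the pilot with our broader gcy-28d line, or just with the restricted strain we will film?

You are silencing one cell type and reading a whole-animal outcome, which can mislead when something else keeps that outcome going. A plant immune receptor, similarly, can still associate with a pathogen protein after losing its recognition domain, because the remainder supports the association. Restricted AIA silencing can leave learning intact, probably because other neurons compensate. Judging AIA's contribution therefore calls for a broad line, with HisCl1 then knocked down in AIA.

But you need only know whether this strain learns. Compensation may well occur, and an animal that learns with its help has still learned. Use the restricted strain, condition it with and without butanone, each with and without histamine, and book the tracker if the aversion appears on histamine.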